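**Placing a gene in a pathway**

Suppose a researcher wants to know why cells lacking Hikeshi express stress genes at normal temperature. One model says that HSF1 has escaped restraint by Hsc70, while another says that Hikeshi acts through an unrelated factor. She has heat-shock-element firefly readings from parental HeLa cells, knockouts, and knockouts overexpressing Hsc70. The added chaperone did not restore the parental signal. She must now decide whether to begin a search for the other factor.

A failed rescue counts against a model only if the rescuing protein reached its site of action. Hikeshi carries Hsc70 into the nucleus, where most HSF1 resides. Overexpression in a knockout mainly fills the cytoplasm, so both models predict failure.

The stranded chaperone can also affect the measurement. Light is roughly proportional to luciferase synthesis multiplied by the lifetime of the active enzyme, and firefly luciferase is an unstable, cytoplasmic HSP70 client. Untargeted Hsc70 can thus push the signal upward even when the first model is correct.

The decisive step is to give Hsc70 another way in. Attach a classical nuclear localization signal, which uses importin-α/β, and titrate this construct beside matched untargeted and export-tagged forms. Hold total DNA constant and verify each location by microscopy. Restore Hikeshi in separate wells to show that the defect is reversible.

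Next, examine the enzyme. Express cytoplasmic or nuclear luciferase constitutively, with and without added chaperone. Apply 25 μg/ml cycloheximide for two hours and calculate retention as treated divided by untreated luminescence. Also divide each reporter reading by that of the same luciferase variant driven constitutively in parallel wells at the same chaperone dose. Renilla is an uncertain substitute because its chaperone dependence may differ.

Finally, quantify HSPA1A, DNAJB1 and HSPH1 transcripts, checking their dependence on HSF1 by knockdown. If nuclear Hsc70 lowers both light and RNA, the first model is supported and the original failure gives no reason for a search. If it reaches the nucleus yet fails where Hikeshi succeeds, a search becomes reasonable. More light with better retention and unchanged RNA indicates enzyme stabilization, whereas rising RNA suggests real activation.

Evidence for the upward shift is confined to GFP fusions in one knockout cell type, and its mechanism is unconfirmed. Its direction may differ with intact import, heat shock or another reporter.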